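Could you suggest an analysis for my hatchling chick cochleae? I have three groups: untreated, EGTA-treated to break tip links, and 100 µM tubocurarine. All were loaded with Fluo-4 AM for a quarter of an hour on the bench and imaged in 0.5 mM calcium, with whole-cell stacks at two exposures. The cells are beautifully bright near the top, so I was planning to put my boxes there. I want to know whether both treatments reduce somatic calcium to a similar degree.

Put your boxes in the bottom half of the cells instead. The brightness at the top is probably dye sequestered in mitochondria and endocytic vesicles, and it remains after transduction ends, even with your mild loading. With a trapped share f and a cytosolic ratio r, you would record f + (1 − f)r. Both treatments could look ineffective.

1. Choose the exposure that leaves somata unsaturated, and use it across groups. Keep the brighter one for bundles if needed.
2. Reslice along each cell's long axis.
3. Graph intensity from bundle to base for several cells in all three groups, marking the depth the puncta reach.
4. Set each box's upper edge at half the soma's height and its lower edge just within the basal pole. If puncta go deeper, move the upper edge down by a rule shared across groups. Score the bundles on their own.
5. Remove very bright, extruding cells and any with splayed bundles. Decide by morphology, since your treatments dim bundles just as injury does.
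6. Record integrated density if the boxes are identical in size, or mean intensity otherwise. Divide by the mean of the matched untreated cells.

You should see EGTA remove about half the basal fluorescence, and tubocurarine a similar or slightly larger amount. The far end of the cell most likely responds because hyperpolarization closes its voltage-gated calcium channels. Untreated cells scatter by around a third of their mean, so measure plenty across several cochleae before interpreting a small gap between treatments. If only the bundles dim, look for puncta in your boxes first.

Report the values as uncalibrated fluorescence ratios. Trapping is inferred from how the signal looks and its failure to respond, so keep your profiles as support, and redo them if you change the dye or loading.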